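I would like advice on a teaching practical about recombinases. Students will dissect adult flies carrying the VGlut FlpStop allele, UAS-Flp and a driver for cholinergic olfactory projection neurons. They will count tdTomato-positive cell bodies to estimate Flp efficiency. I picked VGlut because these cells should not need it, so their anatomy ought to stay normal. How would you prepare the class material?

You are putting a reporter inside a glutamatergic marker gene and reading it in cholinergic cells. That same allele gives no red cells in cholinergic Mi1 neurons despite GAL4 and Flp, although it labels many neurons with a broad driver. Shutting down a gene may shut down its reporter, but nobody has tested that explanation, and the Mi1 result does not settle what projection neurons will do. Your students could report zero efficiency without knowing whether inversion occurred.

Before term, add an independent UAS-GFP and count red among green cells in several brains, with a no-Flp control. Pilot the ChAT allele alongside, since it labels most Mi1 cells and is a reasonable substitute to try.

If VGlut labels few or none, cross it to nSyb-GAL4 with UAS-Flp and stain adults aged 5–7 days. Red neurons clear the stock, while a dark brain calls for PCR of the cassette. Check your driver, Flp and staining with an allele known to label these projection neurons.

Give the class a pairing that labels most green cells and stays dark without Flp.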